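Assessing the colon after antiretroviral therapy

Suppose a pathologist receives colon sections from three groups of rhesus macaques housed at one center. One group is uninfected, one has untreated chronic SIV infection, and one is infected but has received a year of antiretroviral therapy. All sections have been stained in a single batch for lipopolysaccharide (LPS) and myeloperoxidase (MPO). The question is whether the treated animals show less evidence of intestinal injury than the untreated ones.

Most people would first measure how much of the lamina propria is stained and read lower values as less injury. For this material, that is the right choice.

The reading becomes unsafe when the groups belong to different species. African green monkeys, for example, have more colonic LPS and MPO in health than rhesus do, although their epithelium is unbroken and their peripheral nodes hold almost no LPS. A rhesus scale would mistake their normal state for disease. All three groups here are rhesus, so they share one scale, and the uninfected group marks its healthy end.

Photograph about 9–12 fields per animal at 200×. For each marker, calculate 100 × positive area / tissue area and average the fields to give one value per animal. Compare treated with untreated animals, taking account of the spread within each group. Lower values in the treated group support reduced injury, while values that remain above those of uninfected animals suggest that some injury persists.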